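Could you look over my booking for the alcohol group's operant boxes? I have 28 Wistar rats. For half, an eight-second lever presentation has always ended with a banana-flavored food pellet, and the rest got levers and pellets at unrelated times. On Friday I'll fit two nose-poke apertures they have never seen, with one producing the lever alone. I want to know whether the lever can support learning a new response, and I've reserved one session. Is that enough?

Yes, keep Friday's booking. About four daily tests are advisable with ethanol cues, where preference may emerge only in some later sessions and only in lever-engaging rats, even after brief habituation. That pattern comes from one laboratory, and aperture exploration is an unconfirmed explanation.

Your lever predicted food, and food cues commonly work in one session with no habituation reported. Run the test without pellets, counterbalancing the active side. Subtract inactive from active pokes and compare that difference between paired and unpaired rats. Laboratories vary, so inspect both apertures' counts to confirm the separation in your boxes.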